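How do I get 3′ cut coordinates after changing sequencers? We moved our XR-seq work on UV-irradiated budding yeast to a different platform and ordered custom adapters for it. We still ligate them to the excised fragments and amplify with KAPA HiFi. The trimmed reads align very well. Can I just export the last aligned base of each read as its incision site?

Best answer: Check the downstream genome first. KAPA HiFi can amplify fragments lacking a 3′ adapter by priming on insert bases resembling the adapter's start. Trimming removes those bases, moving the apparent cut toward the lesion and creating a false flanking motif.

For each read length, count how often the next three reference bases, respecting strand, match your custom adapter's first three. Divide that fraction by the product of their background frequencies. If matches are enriched, especially in short reads, discard matching reads of every length and matching background sites. Otherwise, export the ends unfiltered.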